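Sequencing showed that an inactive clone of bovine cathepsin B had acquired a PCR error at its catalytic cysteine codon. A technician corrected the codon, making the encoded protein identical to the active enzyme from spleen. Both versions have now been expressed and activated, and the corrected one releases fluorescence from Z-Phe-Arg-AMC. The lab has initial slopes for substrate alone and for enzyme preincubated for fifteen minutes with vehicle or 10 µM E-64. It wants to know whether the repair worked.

Let B be the substrate background, C the rate from cathepsin, and X the rate from proteases that E-64 does not inhibit. The vehicle slope is V = B + C + X. If a fraction f of the cathepsin activity escapes inhibition, the treated slope is I = B + fC + X. Residual activity is therefore R = (I − B)/(V − B) = (fC + X)/(C + X).

Reading R as the contaminant share requires f to be near zero. That assumption can fail in a naturally inactive paralog given back its cysteine, because its other substitutions remain and may disturb inhibitor binding. Rescue must then be judged against the matched parent immediately after brief activation.

Here the corrected protein is identical to ordinary spleen cathepsin B, which E-64 inactivates efficiently. Thus f is effectively zero, and R reduces to X/(C + X).

Apply the usual criterion. Accept the repair if V clearly exceeds B, R is near zero, and the uncorrected protein stays at background. A large R calls for checking purity and the inhibitor stock.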